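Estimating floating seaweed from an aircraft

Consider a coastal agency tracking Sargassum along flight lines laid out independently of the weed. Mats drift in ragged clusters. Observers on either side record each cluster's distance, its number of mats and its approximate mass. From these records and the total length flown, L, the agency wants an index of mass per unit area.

A detection curve fitted straight to these clusters could invent seaweed. Suppose equal-width bands each hold mass M, all seen. Observers split nearby weed into 2n records but lump distant weed into n. Records halve and mean size doubles, mimicking size-biased detection. Yet 2n × M/(2n) = n × M/n = M, so dividing by any fitted probability below one overestimates mass.

Mat totals are likewise conserved. Therefore, plot total mats and mass per band first. If both are flat to distance w, use the strip estimate D = (mass within w)/(2wL).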